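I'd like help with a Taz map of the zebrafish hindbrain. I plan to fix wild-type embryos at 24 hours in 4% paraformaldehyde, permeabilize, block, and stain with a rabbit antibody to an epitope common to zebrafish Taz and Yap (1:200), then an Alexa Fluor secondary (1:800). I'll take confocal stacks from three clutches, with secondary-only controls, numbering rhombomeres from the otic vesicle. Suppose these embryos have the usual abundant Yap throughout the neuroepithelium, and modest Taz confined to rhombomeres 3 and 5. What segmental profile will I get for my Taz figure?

Let's draw two layers across the rhombomeres: a high, continuous one for Yap, and small bumps at 3 and 5 for Taz. Our antibody recognises an epitope on both, so the microscope records their sum.

Does Yap cancel against our control? The secondary-only embryos lack the primary antibody, so they show neither protein. Subtracting them removes autofluorescence and secondary sticking, but leaves all the Yap signal.

Could we subtract neighbouring rhombomeres instead? That requires Yap staining to be uniform and assumes that the neighbours lack Taz, which is what we are trying to find out. If Taz were, for illustration, a tenth to a fifth as abundant as Yap, we would be seeking a 10 to 20 percent rise, comparable to plausible variation from depth, cell packing and Yap itself.

So we will get broad staining across all rhombomeres, with at most slight increases in 3 and 5. Labelled as Taz, that figure would wrongly place it throughout the hindbrain. We need a Taz-specific antibody whose signal disappears in wwtr1 mutants, or an endogenous tag, with egr2b (krox20) marking rhombomeres 3 and 5. The present stain can only be labelled Yap/Taz.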